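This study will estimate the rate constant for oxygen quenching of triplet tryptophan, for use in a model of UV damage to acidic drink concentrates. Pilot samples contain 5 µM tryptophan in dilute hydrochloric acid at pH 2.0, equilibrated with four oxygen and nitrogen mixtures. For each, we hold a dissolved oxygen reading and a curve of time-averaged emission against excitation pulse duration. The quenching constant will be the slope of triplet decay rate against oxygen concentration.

**Eligible data.** The pilot curves will be excluded from the slope. In unbuffered acid, tryptophan brightens over roughly 0.5–10 µs, apparently because light shifts it towards its more fluorescent zwitterion. This offsets the triplet decay and can overwhelm it. Since oxygen changes the triplet's size and timing, the error cannot be assumed to cancel across gas mixtures.

**Samples.** Measurements will be repeated in 40 mM HEPES (0.477 g per 50 mL), titrated to pH 2.0 with HCl before final dilution. HEPES suppresses the brightening even this far below its customary range, evidently by accelerating proton exchange.

**Acceptance check.** We will first compare concentrations from 0 to 40 mM HEPES at maximum irradiance. Analysis will proceed only if the rise disappears and the curve shape converges. Both conditions are needed because a small rise can be buried in a net decay.

**Acquisition.** Each gas mixture, plus an oxygen-free sample, will be measured at 290 nm and about 1% duty cycle, using several irradiances spanning 5–90 kW/cm². The fluorescence lifetime τ will be measured in the same medium, since the neutral value is up to three times too long.

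**Estimation.** A global model will include a triplet, a radical relaxing over 60–100 µs and a slower dark state. Below saturation, triplet formation follows b = σΦ·τ·kisc, with excitation rate σΦ and intersystem crossing rate kisc. The triplet term will have rate b + kt and amplitude b/(b + kt), with a separate decay rate kt for each oxygen level. Regression of kt = k0 + kq[O₂] will yield the quenching constant kq.

**Limitations.** At neutral pH, kt is about 0.74 µs⁻¹ in air and 0.09 µs⁻¹ after deoxygenation. These values lack independent confirmation in acid and will not constrain the fit. Our estimate will not cover a protonated triplet lasting about 26 ns, which 100 ns pulses cannot resolve.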